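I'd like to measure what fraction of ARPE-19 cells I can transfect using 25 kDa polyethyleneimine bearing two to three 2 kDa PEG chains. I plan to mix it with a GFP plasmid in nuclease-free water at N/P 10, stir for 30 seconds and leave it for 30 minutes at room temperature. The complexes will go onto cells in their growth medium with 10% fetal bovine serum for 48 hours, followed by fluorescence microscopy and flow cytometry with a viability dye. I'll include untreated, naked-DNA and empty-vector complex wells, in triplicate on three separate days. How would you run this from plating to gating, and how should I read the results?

Albumin could compete for the polymer, but it would have to displace a much more densely charged plasmid from preformed complexes. At N/P 10, with excess polymer and some PEG shielding, coating is likelier than wholesale release. Any reduced uptake is part of the true efficiency in serum. Polymer toxicity can increase autofluorescence, but the empty-vector wells and viability dye address that.

The plan can therefore run as written. Roughly 40,000–50,000 cells per well in a 24-well plate should give 60–80% confluence the next day. A reasonable starting dose is 0.5–1 µg of DNA in 0.5 mL of medium, using about 1.3 µg of polyethyleneimine per µg of DNA, excluding the PEG mass. After 48 hours, the wells are imaged, and floating and trypsinized cells are pooled and stained with a far-red viability dye. Gating proceeds through cells, singlets and live cells, collecting at least 10,000, with the GFP boundary leaving about 0.5% of empty-vector cells positive. Naked DNA should give almost nothing. The background-corrected percentage is the fraction of surviving cells detectably expressing GFP, reported alongside viability and cell yield as the mean and spread of the three daily means.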